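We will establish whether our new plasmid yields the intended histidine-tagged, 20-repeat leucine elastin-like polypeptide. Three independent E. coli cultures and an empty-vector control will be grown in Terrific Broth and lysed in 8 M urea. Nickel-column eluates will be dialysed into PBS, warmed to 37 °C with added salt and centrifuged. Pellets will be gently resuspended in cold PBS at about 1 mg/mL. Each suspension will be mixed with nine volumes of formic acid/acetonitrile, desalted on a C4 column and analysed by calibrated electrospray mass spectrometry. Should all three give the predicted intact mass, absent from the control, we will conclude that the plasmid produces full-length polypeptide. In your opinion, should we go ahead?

Leucine makes an elastin-like polypeptide quite hydrophobic, so its transition temperature may be low and the warmed pellet may not redissolve completely in cold PBS. That would be troublesome if a cold spin followed and only the supernatant were kept. Here the suspension itself goes into nine volumes of formic acid and acetonitrile, which should dissolve residual aggregates. Some material might also separate during dialysis, but partial loss would affect yield rather than identity, and the pellet is the fraction being collected.

Chemical modification deserves consideration. Urea can generate cyanate and carbamylate amino groups, adding 43 Da, while prolonged exposure to concentrated formic acid can add 28 Da formyl groups. The repeats lack lysine, serine and threonine, leaving few susceptible sites outside the terminus and tag. With ordinary prompt handling, any adducts should be recognizable satellites. Removal of the initiator methionine likewise gives a predictable shift. None of these is likely to make a truncated chain match the intended mass.

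The repeats carry no charge, but the histidine tag and amino terminus should support electrospray ionization in acid. C4 desalting removes the phosphate and salt that would suppress it. Too much acetonitrile at loading could reduce retention, although that would produce a weak or missing signal rather than a false identification.

Repetitive genes can also lose repeats, and nickel capture alone would not exclude shortened products. However, each VPGLG repeat contributes about 423 Da, far beyond calibrated mass error for a polypeptide of roughly 10 kDa. Purification might favour longer chains, but the proposed conclusion is only that full-length product is made, not that it is the sole product. The empty vector addresses a coincidental host protein.

The work should go ahead as planned. A matching mass in all three cultures, absent from the control, would leave very little risk in concluding that the plasmid produces full-length polypeptide.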